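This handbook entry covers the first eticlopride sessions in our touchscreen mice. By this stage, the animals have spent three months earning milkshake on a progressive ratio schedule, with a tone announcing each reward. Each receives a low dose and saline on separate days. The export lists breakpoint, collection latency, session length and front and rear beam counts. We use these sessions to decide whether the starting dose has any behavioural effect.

After three months, even reward collection is highly practised, so it may withstand dopamine blockade that reduces spontaneous movement.

1. Predict activity and performance separately, because activity may drop first.
2. Divide each beam's count by session minutes, because mice quit at different times.
3. Compare these rates with each mouse's saline rates even when breakpoint and latency hold, because neither guarantees normal movement.
4. If rates fall reliably, record the dose as active, because behaviour has changed.

Evidence for this ordering is limited, so confirm it with another D2 antagonist.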